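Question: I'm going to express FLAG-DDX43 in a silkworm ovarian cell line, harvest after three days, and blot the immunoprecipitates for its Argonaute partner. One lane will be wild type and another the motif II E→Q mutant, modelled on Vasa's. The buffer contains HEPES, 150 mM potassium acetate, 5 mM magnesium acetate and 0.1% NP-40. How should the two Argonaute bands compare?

Best answer: Any prediction here depends on whether an enzyme that cannot finish its cycle must stay attached to its partners. It needn't. A substitution is present from the moment the protein folds, so it can disturb assembly of a complex as well as its release, and success in one family member doesn't tell you which effect will win in another.

Vasa would lead you to expect a stronger band with the mutant. For DDX43, expect a weaker one. The mutant barely hydrolyses ATP and holds RNA when ATP is present, but it recovers less Argonaute. It also loses the ability to bind RNA without ATP, possibly because its conformation changes. If you treated that lane as your most sensitive test, you could dismiss a real interaction as marginal.

Make wild type your main bait. It can give a detectable band in magnesium, but recovery improves if you replace the magnesium with 1 mM EDTA and add no ATP, probably because hydrolysis and release stall. Bind for one hour at 4°C and wash three times in that buffer.

Alongside it, run your magnesium buffer with and without ATP or AMP-PNP, since helicase partners differ in whether nucleotide holds them on or drives them off. Divide each Argonaute signal by recovered bait, and choose the condition with the best enrichment over the negative control.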